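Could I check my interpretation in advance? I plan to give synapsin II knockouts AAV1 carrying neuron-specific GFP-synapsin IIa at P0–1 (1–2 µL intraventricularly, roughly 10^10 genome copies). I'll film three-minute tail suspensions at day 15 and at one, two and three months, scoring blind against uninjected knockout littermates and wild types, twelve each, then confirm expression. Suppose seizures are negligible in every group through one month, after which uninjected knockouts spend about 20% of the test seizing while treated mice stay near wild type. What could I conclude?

Your treated mice differ from their uninjected littermates in having had a needle, virus and GFP as well as synapsin IIa, so it is worth asking whether the injection could change seizure behaviour. An early effect of that injury cannot create a false rescue at day 15, because every group has negligible seizures then. To explain the later result, a single neonatal injection would have to almost abolish a genetic seizure phenotype months afterwards. Injury and inflammation are more likely to leave excitability unchanged or raise it, and there is little reason to expect GFP to be strongly anticonvulsant. A GFP-only vector group would formally settle this, but I would not expect it to overturn your result.

I would also consider whether expression will be broad and lasting enough. Neonatal intraventricular AAV1 can transduce much of the forebrain, and its genomes persist in postmitotic neurons for months. Coverage will be incomplete, but that would tend to weaken a rescue, and your final expression check will show what you achieved. The quiet first month is no sign of assay failure either, since synapsin II knockouts typically develop handling-provoked seizures at around two months. Your untreated littermates show that the test works at the relevant ages.

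With expression confirmed, you could reasonably conclude that neonatal neuronal delivery of synapsin IIa largely prevents the emergence of suspension-provoked behavioural seizures through three months, and that restoring this isoform is sufficient for that protection without IIb. The evidence comes from the two- and three-month tests, while the earlier ones show that the phenotype had not yet appeared and that treatment caused no obvious early seizures. Describe it as prevention over the period observed, since reversal of established epilepsy, permanent protection and suppression of spontaneous electrographic seizures would each need a separate experiment.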